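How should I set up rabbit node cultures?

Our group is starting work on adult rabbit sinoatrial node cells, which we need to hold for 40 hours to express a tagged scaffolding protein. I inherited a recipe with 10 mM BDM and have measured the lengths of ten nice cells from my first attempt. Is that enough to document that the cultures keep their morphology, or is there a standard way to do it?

Ten chosen cells cannot tell you what happened to the dish. Adult mouse node cells in 10 mM BDM shorten and ball up by 40 hours, as they do without any uncoupler, yet a few still look newly isolated. For mouse cells, 20 µM (S)-nitro-blebbistatin retains length and spindle fraction, whereas about 6.5 µM ordinary blebbistatin retains length with slightly fewer spindles.

Even in mice, findings vary among labs, and doses may not carry across species. Ordinary blebbistatin at 25 µM can suit rabbit cells but may fail in mouse cells. Test the options yourself.

1. Share each isolation among BDM, 20 µM (S)-nitro-blebbistatin, 25 µM blebbistatin and no supplement. Bear in mind that ordinary blebbistatin's autofluorescence interferes with FRET.
2. Seed onto laminin with drug and 10% serum. Give the cells four hours at 37°C, then move to serum-free medium with drug and vector.
3. Image random, wide fields at 0 and 40 hours, and count everything. This matters most. Spindle percentage is 100 × elongated cells / all cells, including round ones. Track cells per field as well, because detached cells vanish from that ratio.
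4. Measure midline lengths, noting whether round cells are included. Show both outcomes on zero-based axes, as a dwindling set of spindles can still have normal lengths.
5. Start with about three isolations, and use the decline and its spread to size an experiment that could detect a drop in BDM.
6. After washout, compare fresh and cultured cells for firing rate, action potential amplitude, maximum diastolic potential and membrane HCN4 staining. Add isoproterenol dose responses if a transgenic cAMP reporter is available.

Limit your conclusion to 40 hours, and remember that similar values do not prove equivalence to fresh cells.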